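A plant physiologist would naturally assume that measuring flashes are harmless when they add under 1% to the day's light. Yet in bright cold, flashing more than hourly appears to inhibit Arabidopsis, possibly by swamping its electron carriers. What generalizes is that a seemingly negligible part of a measurement can create an effect that gets attributed to something else.

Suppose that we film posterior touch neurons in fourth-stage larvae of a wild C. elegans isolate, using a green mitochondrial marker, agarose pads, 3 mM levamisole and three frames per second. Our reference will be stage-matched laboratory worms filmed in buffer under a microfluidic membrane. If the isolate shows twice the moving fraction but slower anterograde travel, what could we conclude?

One group receives an extra agent purely to permit observation. Living systems can respond to such agents without looking harmed, and the response is then assigned to the factor under study.

| Role | Plant | Worm |
|---|---|---|
| Measuring aid | Flashes | Levamisole |
| Process exposed | Photosynthesis | Axonal transport |
| False reassurance | Little light is added | Only muscle seems affected |
| Factor blamed | Cold | Genetic background |

The match is one of logic, and the directions must be learned separately. In these neurons, 3 mM levamisole roughly doubles the moving fraction and lowers anterograde speed by about a quarter. The drug alone could produce the entire result, so no strain difference would be established.

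Film both strains drug-free under the membrane at equal pressure, starting with about 15 animals each, and compare fraction and speed separately. Simply moving drugged worms into the device will not remove the doubling. If levamisole is necessary, give both strains the same dose for the same time, and never pool those movies with untreated ones.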